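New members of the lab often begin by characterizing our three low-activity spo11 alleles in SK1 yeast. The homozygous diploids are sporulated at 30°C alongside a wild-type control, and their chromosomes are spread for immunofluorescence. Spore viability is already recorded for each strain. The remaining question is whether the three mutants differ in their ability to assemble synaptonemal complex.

1. Choose NDT80 stocks. Long ndt80 arrest restores widespread synapsis to certain weak alleles and little to others, so it can misorder them.
2. Sample hourly from 3 to 7 hours initially, to locate each strain's prophase peak.
3. At that peak, pick 100 or more Red1-positive nuclei, because Red1 matches stages without granting extra time.
4. Record the proportion with at least two Zip1 lines, since one could be an aggregate.
5. Treat any arrest as a separate experiment with NDT80 controls, because the effect of brief arrest in SK1 is unestablished.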